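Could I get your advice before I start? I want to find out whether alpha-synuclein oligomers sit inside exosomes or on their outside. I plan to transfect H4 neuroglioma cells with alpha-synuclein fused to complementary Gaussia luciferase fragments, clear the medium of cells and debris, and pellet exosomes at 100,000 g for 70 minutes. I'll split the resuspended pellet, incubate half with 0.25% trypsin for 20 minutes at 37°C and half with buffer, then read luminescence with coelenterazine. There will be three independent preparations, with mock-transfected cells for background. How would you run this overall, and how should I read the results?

Could exposed oligomers survive the trypsin and look enclosed? Well, 0.25% is 2.5 mg/mL, a huge excess over your fusion protein, and twenty minutes at 37°C is a thorough digestion. Even a resistant synuclein core wouldn't glow once its luciferase was destroyed, so underdigestion is unlikely to mislead you.

I'd resuspend in serum-free buffer, treat both halves identically, subtract mock background and calculate the treated-to-buffer ratio for each preparation. The usual detergent aliquots, with and without trypsin, will confirm that protection depends on membranes.

So go ahead with those conditions. Read lost signal as oligomers exposed outside, surviving signal as oligomers inside vesicles, and partial loss as both.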